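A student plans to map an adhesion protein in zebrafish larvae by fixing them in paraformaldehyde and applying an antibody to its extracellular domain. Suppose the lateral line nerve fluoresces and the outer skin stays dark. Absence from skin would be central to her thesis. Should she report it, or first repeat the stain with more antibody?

Fluorescence requires both protein and its detectability in that cell after processing. A bright nerve establishes both for nerve alone, so dark skin could lack either. Fixing first can hide Basigin from one antibody in fly larval epidermis while neurons stain; in fish this is only a risk. More antibody leaves that risk untested.

She should therefore vary the order alone, giving siblings primary before or after fixation, with matched dilution, permeabilization and imaging, plus no-primary controls. Skin signal seen only live needs confirming by knockdown there. If both stay dark, she should try another detergent and a reporter before reporting absence.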